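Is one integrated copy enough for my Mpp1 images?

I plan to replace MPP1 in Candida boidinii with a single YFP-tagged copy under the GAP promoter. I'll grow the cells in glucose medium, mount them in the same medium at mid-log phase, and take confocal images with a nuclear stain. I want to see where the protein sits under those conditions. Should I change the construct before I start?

A single GAP-driven MPP1 falls short when cells have to live on methanol. It supplies too little activator there, so C. boidinii cannot grow, and full growth calls for the native promoter. Your cells stay on glucose from flask to slide and never need to use methanol. On glucose, the one-copy strain grows normally and makes enough tagged protein to see, so you have no reason to add copies or run methanol growth curves. Build the construct as designed and take your images.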